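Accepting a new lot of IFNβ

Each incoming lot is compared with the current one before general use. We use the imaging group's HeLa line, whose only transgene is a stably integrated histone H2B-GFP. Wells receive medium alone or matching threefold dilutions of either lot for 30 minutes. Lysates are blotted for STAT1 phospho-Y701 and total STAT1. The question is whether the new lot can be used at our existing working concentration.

STAT1 expressed at its natural level is normally phosphorylated on Y701 in response to stimulation. When transiently overexpressed, it can be phosphorylated without the interferon receptor, compressing the apparent response. That effect is poorly characterized and inconsistent between labs, which is why STAT1 transfections call for untreated and receptor-knockout controls. In this line the GFP is on a histone and STAT1 is endogenous, so the routine comparison is sufficient.

1. Load both lots and the medium control on one gel, so that transfer and exposure match.
2. Image below saturation, because clipped bands make unequal lots look alike.
3. Divide phospho-Y701 by total STAT1 to correct for loading, then subtract the medium-only ratio to isolate the response.
4. Plot response against log concentration and find each lot's half-maximal dose. Rely on the rising part of the curve, since even a weak lot can reach the plateau.
5. Repeat on another day to gauge variation. Keep the working concentration if the lots agree within it. Otherwise, multiply that concentration by the new half-maximal dose divided by the old.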